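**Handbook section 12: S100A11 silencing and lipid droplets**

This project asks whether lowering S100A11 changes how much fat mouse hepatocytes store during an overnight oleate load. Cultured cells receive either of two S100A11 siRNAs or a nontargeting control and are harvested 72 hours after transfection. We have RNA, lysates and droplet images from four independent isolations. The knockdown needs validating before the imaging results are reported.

Use the routine validation. Secondary loss of S100A10 protein is a concern when S100A11 stays suppressed for weeks or months in a living liver. This experiment ends after three days in culture, when that protein is expected to remain intact, so it needs no S100A10-only group or S100A10 rescue.

1. Confirm S100A11 loss by RT-qPCR and western blot, because a lower transcript level does not guarantee less protein.
2. Check related S100 transcripts by qPCR, because siRNAs can cross-target similar messages.
3. Express normalized values relative to the nontargeting control from the same isolation, because preparations differ at baseline.
4. Compare droplet area per cell with isolations as replicates, because wells from one mouse are not independent.
5. If both siRNAs pass validation and agree, report an effect of acute S100A11 silencing in cultured hepatocytes, because independent reagents are unlikely to share an off-target effect.

Should the project move to prolonged knockdown in mice, check S100A10 protein in those livers. Evidence for its loss is limited, and labs differ on how it affects fat.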